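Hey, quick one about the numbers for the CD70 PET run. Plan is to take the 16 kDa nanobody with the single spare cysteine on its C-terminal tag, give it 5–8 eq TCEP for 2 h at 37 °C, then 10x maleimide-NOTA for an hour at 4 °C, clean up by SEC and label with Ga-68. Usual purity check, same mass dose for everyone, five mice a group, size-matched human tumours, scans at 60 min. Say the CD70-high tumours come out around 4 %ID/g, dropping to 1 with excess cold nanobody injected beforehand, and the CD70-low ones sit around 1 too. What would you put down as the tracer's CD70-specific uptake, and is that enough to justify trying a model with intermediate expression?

I'd put down about 3 %ID/g as CD70-specific, or roughly 75% of the total uptake in the high tumours, and yes, that justifies trying an intermediate model.

The 3 is your unblocked 4 minus the 1 left after blocking. The CD70-low tumours independently land on the same background, and with tumour size and mass dose matched, receptor binding is the natural explanation for the fourfold difference. Sixty minutes also suits a nanobody's fast blood clearance.

The one step I paused over was the warm TCEP incubation, since reducing the internal disulfide could cost you binding. That bond is buried in the folded domain, though, and the tag cysteine is far more accessible. Damaged tracer would also tend to shrink the blockable signal, so it couldn't account for the contrast you describe.

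If the intermediate model has about half the accessible CD70, expect roughly 2.5 %ID/g total against a background of 1. With ordinary scatter, five mice a group should resolve that, so keep the same mass dose, scan time and blocked arm.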